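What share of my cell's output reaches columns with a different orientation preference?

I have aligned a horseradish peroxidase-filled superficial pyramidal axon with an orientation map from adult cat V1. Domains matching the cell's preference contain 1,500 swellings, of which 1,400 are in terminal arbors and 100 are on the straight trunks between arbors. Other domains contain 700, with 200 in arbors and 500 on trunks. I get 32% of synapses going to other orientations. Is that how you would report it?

I would report about 24%. Your calculation gives every swelling one synapse, which is reasonable in the arbors. On the trunks, however, only a little over half are synaptic, and the rest are mitochondria-containing enlargements with no vesicles. Because your trunks mostly cross nonmatching domains, the error does not cancel in the ratio. It makes the cell's connections look less selective.

Within each domain class, weight arbor swellings by 1 and trunk swellings by 0.55. Matching domains then receive 1,400 + 55 = 1,455 synapses, and other domains receive 200 + 275 = 475. The share you want is 475 / 1,930, or just over 24%.

Next, redo both sums with trunk weights of 0.4 and 0.7, which gives about 22% to 27%. Present this as a sensitivity range, because the trunk weight is not firmly pinned down and probably varies with how small a swelling you accept. State your size cutoff. To verify the weight, take a representative set of trunk swellings through serial electron microscopy and find what fraction have vesicles and a postsynaptic density.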